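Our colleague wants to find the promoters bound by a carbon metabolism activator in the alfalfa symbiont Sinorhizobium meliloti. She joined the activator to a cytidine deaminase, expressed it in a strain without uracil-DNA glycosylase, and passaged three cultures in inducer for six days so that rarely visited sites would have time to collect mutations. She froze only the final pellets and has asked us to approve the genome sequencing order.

Hold the order until she knows when editing is highest. Her schedule assumes that inherited changes can only become more common. However, the fusion mutates promoters and genes, and heavily edited cells are probably outgrown, taking their harmless edits with them. That explanation is unproven, but editing can crest after about a day and then sink across targets with inducer still present. Day six could give her fewer sites than day one.

She should restart the three cultures, induce at an OD600 near 1.0, and dilute fivefold into fresh inducer every 12 hours, provided growth keeps up. Even such mild passaging can lose signal, so she should freeze pellets at 12, 24, 36, 48 and 72 hours. She should then Sanger sequence several strong and weak known targets, plot the most edited base of each, and submit the pellets from the maximum alongside parent, empty-vector and deaminase-only controls.

If she cannot run the series, 24 hours is the default, although her symbiont may peak at another time.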